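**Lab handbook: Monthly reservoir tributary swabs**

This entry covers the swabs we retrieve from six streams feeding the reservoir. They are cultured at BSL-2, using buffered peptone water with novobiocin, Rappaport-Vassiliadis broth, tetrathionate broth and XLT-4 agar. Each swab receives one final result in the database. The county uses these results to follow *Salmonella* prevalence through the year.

Blank broth plates arise either when *Salmonella* is absent or when both broths fail to recover it.

1. When inoculating the broths, also streak the pre-enrichment onto XLT-4, because cells they miss may grow there.
2. Incubate plates at 37°C, examine at 24 and 48 hours, and confirm suspects, since other bacteria can look similar.
3. Accept a confirmed isolate from any route. Enter "not detected" only when all fail, because each can miss positives.
4. Tally direct-only positives monthly. Evidence on their frequency is sparse, and broth failure can imitate seasonal absence.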